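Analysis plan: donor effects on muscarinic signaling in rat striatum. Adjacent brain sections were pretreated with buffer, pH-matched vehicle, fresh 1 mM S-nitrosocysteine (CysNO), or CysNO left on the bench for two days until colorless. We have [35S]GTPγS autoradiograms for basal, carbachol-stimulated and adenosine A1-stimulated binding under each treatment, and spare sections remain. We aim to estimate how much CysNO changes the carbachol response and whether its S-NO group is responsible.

Binding after aged CysNO reflects whatever decomposition left behind, which can nearly abolish receptor responses. Using it as the reference could greatly inflate apparent enhancement. We will therefore analyze it as a separate treatment, expressing every group as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Because evidence for this inhibition is limited, we will check our stock against buffer and vehicle. Loss of both receptor responses will disqualify it. Attribution to S-NO chemistry will require reversal by 1 mM dithiothreitol during labeling and agreement with fresh S-nitrosoglutathione.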